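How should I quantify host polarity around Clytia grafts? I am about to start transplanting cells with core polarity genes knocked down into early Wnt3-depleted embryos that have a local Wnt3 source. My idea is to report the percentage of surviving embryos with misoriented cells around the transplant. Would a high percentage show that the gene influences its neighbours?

No, because you can get misoriented cells without knocking down your gene. Something like one graft in three heals into a raised rosette ringed by elongated cells. It behaves as an aboral pole, and host polarity points towards it, running continuously across the border.

Strabismus or Flamingo knockdown looks different. Continuity breaks, aboral neighbours reverse, and oral and lateral neighbours are spared. That reversal does not occur near the Wnt3 source. A single percentage hides all of this.

Run controls that are identical apart from the candidate knockdown, and sort by shape before you see any angles. Use side views from cortical actin stacks of unsquashed embryos, with ungrafted epithelium as your reference. Drop the protruding grafts and say how many each treatment had.

Then get each cell's direction as atan2(Δy, Δx), taking apical centroid minus basal body and treating offsets under 1 µm as unpolarised. Calculate circular means for the oral, lateral and aboral sides in each embryo. Base your claim on flush grafts well away from the source, compared with their matching controls.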